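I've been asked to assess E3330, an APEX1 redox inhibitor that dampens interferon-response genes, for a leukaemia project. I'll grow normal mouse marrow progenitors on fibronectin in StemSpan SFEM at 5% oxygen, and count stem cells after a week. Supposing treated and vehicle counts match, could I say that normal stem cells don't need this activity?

I'd be cutting one input and seeing only the end product. Anything else that sustains that product would make my input look idle. Vinculin is like this: two contacts hold the protein shut, so weakening one leaves it too closed to form droplets with its partner, talin.

My second contact could be the culture itself. Albumin-containing SFEM promotes differentiation and inflammatory cytokines, which probably replace the signal I'm blocking. I could clear a drug that hits a real dependency.

So no, I couldn't. SFEM hides this inhibitor's effect even at higher doses. I'll split each donor's cells between SFEM and low-inflammation medium containing 0.1% polyvinyl alcohol (PVA), with vehicle or 5 µM E3330 in each. I'll compare absolute day-7 stem cell counts, expecting to lose about half in PVA.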